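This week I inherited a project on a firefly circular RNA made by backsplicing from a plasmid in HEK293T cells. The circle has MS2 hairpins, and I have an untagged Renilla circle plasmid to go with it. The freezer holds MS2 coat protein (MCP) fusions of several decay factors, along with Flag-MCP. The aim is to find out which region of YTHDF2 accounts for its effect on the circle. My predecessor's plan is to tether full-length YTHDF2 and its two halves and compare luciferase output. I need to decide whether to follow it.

The essential step is to compare each YTHDF2 fragment with full-length YTHDF2 and Flag-MCP on the same plate, just as planned. Those two references define the effect I am trying to map.

I did pause over the choice of protein. When the goal is to silence a circle as strongly as possible, defaulting to YTHDF2 is a mistake, because tethered CNOT7 and DCP1A can repress much more strongly even with no tail or cap to act on. But my question is about YTHDF2 itself. I am not selecting an effector, and a stronger one would tell me nothing about its domains. The plan stands.

1. I will fuse the N-terminal region and the C-terminal YTH domain to MCP with the same linker and tag as the full-length protein, then check expression by western blot. A missing protein must not be scored as an inactive one.
2. I will cotransfect each fusion with both reporter plasmids, keeping total DNA constant, and read the luciferases at 48 hours.
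3. For each fusion, I will divide its firefly/Renilla ratio by the Flag-MCP ratio to get remaining output. One minus that value is its repression.
4. I will compare each fragment's repression with that of the full-length protein. Since even intact YTHDF2 will probably remove less than half the signal, I need several independent transfections and an uncertainty on each estimate.
5. I will repeat the comparison with a hairpin-free firefly circle and watch raw Renilla for general effects on the cells.
6. I will measure the circle with junction-spanning RT-qPCR and the linear precursor with separate primers, since a fusion could affect a plasmid reporter before the circle has formed.

If one fragment matches the whole protein in a hairpin-dependent way, I can call it sufficient for repression when tethered. Whether it does the same on natural circles is a separate question.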